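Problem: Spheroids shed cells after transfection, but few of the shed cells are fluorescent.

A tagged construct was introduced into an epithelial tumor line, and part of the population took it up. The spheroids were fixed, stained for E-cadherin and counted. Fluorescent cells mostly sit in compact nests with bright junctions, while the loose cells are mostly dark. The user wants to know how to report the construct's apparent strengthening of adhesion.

Possible cause: Expressing cells may be loosening their neighbors. When the response falls mainly on dark cells, a construct that promotes detachment looks protective beside them.

Remedy:

1. Prepare separate spheroids with the tag alone, matching their size and the proportion transfected. These supply every baseline.
2. In both conditions, find the detached fraction of the entire population, of fluorescent cells and of dark cells.
3. Subtract each control fraction from its test counterpart, one independent transfection at a time.
4. Read the direction of the effect from the entire population. Use the other two differences to locate the response.
5. Compare junctional E-cadherin in the same way, interior with interior and edge with edge, at fixed imaging settings. Never scale it to adjacent dark cells, whose staining may have fallen.

If dark cells carry the increase: Evidence for such neighbor effects is mostly qualitative, and these cells may have lost the plasmid. Check by combining marked, never-transfected cells with each kind of transfectant and scoring the marked cells.

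If dark cells demonstrably match those in control cultures: Comparing within the spheroid is reasonable.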